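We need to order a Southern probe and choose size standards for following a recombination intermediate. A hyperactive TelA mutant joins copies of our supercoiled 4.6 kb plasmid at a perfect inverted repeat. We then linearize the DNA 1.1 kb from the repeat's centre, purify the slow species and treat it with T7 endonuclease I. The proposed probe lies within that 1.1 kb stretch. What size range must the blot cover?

Two molecules joined at the repeat have four arms: two of 1.1 kb and two of 4.6 − 1.1 = 3.5 kb. Cutting two opposing strands leaves arms paired, so your probe would detect 2.2 and 4.6 kb. However, these TelA junctions mostly separate into individual arms, even in mild digests, as though all four strands were cut. Expect the main signal at 1.1 kb, and cover roughly 0.5 to 5 kb. The evidence is only qualitative, and ordinary telomere resolution also gives 1.1 kb, so blot undigested junction alongside.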